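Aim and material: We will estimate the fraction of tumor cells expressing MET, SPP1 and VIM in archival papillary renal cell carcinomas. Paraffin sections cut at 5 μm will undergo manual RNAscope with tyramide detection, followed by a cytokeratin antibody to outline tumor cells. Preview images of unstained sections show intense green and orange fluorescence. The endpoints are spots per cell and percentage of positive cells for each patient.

Processing: Both endpoints require lowering background without sacrificing spots, so we will photobleach only once amplification is complete. Bleaching ahead of hybridization might seem to protect the probes, but it impairs staining, possibly through RNA breakdown, and would bias both endpoints downward. Bleaching last could destroy deposited fluorophores.

Sections will receive standard pretreatment, including the kit peroxide block, then probes and all three AMP reagents. Following a PBS rinse, they will spend 30 minutes over a white lightbox in freshly mixed PBS with 4.5% H2O2 and 24 mM NaOH. Thorough washes in sterile deionized water and wash buffer will precede the first HRP reagent. Cytokeratin staining will follow the last RNA channel.

Acceptance criteria: This order has not been shown to be lossless, and its transfer to manual staining needs confirming. We will first process spare serial sections with POLR2A and dapB, each with and without bleaching, holding exposures constant. We will proceed if background declines, POLR2A spots per cell are maintained and dapB stays essentially empty. Reduced counts will prompt a shorter incubation at the same step. If untreated spots are already distinct, we will drop the bleach.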